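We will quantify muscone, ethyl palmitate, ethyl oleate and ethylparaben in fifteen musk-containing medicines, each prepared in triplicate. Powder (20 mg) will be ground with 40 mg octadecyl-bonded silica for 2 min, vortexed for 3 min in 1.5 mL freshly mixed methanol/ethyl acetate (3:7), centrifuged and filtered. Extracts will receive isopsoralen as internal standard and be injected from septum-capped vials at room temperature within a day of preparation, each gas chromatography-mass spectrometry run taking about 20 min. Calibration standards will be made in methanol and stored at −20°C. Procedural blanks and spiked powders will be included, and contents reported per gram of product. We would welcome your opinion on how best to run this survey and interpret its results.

My first thought is that extracts wait at room temperature while standards live in the freezer, so any ageing wouldn't cancel. But these four compounds are fairly stable in near-neutral organic solvent, and converting the ethyl esters to methyl esters appreciably within a day would need a catalyst. Evaporation through an unpierced septum should be slight, and it concentrates isopsoralen along with the analytes, leaving their ratios intact. I wouldn't expect the delay to matter.

I also notice that standards are in clean methanol, while samples contain ethyl acetate and coextracted material. Solvent expansion and masking of active inlet sites can alter response, especially for phenolic ethylparaben, and isopsoralen won't track that perfectly. I'd expect a modest bias, capable of blurring close rankings but unlikely to explain severalfold differences. The spiked powders would reveal it, along with extraction losses that precede internal standard addition.

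So I'd run the survey as planned. The 45 extracts alone take about 15 hours, so I'd use two or more batches to fit in blanks, spikes and check standards, spreading each product's replicates across them. I'd warm standards before opening and spike each type of formulation, using matrix-matched calibration only where recovery falls outside roughly 80–120%. The results can then be read as real contents per gram of product. They won't by themselves establish natural musk content, since muscone can be synthetic, the fatty esters have other sources, and ethylparaben is a common preservative.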